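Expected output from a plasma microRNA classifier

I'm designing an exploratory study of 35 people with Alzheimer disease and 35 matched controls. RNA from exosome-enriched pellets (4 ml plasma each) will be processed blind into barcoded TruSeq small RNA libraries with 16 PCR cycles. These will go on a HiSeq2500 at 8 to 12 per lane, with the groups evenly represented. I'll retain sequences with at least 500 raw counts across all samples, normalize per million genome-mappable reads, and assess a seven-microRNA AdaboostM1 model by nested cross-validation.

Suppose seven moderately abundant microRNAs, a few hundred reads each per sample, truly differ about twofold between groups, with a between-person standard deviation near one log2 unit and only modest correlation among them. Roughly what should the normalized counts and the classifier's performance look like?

Let's start with one microRNA. At 300 reads, counting noise is about 6%, or under 0.1 log2 unit, so variation between people dominates. A twofold difference is one standard deviation, giving us an AUC near 0.76. Seven independent markers would separate the groups by 2.6 standard deviations, but correlations of 0.2 to 0.3 reduce that to about 1.7, for an ideal accuracy near 80%.

Could run-to-run noise undo this? It would have to approach the biological spread. Even a generous extra 0.3 log2 unit only raises our standard deviation from 1 to 1.04, and balanced lanes keep it from tracking diagnosis. We might also worry about other RNAs changing the mappable-read denominator, but a dominant effect there would make our seven strongly correlated, which they aren't.

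So, assuming roughly 3 to 10 million mappable reads per sample, we should see tens to around a hundred counts per million, with group medians about twofold apart. The distributions will overlap, with two thirds of people within twofold of their group's median. With marker selection inside the training folds, we should expect roughly 70 to 80% accuracy and an AUC of 0.8 to 0.9, toward the lower end if we must find the seven among hundreds.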